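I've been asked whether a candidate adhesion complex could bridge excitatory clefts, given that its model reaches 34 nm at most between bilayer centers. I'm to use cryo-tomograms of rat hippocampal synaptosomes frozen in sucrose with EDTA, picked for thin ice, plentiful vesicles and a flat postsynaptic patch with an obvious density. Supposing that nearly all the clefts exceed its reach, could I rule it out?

I would be using a broken-off piece as a ruler for the original structure. That requires the spacing to survive along with the attachment, and things can remain tethered while drifting apart.

My ruler is the gap between a terminal and an open patch. If isolation has enlarged it, I could reject a complex that fits perfectly well in the neuron. Perhaps certain adhesion molecules are lost during preparation, though that explanation is untested.

So no, I couldn't exclude it. Clefts with open patches can run about 30% wide, around 40 nm where intact synapses give 31, and an obvious density is no assurance. My 34 nm limit falls between the two. Terminals with sealed postsynaptic compartments stay around 32 nm, so I'll ask for those from the same preparations, classify each membrane before measuring, and keep separate distributions. The reference figures are provisional and their landmarks unclear, so I'll measure everything between bilayer centers myself. If the sealed class agrees with intact synapses measured that way, I'll judge the complex's reach against that class.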